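An electrophysiologist handed a channel whose slow gate is "locked open" would naturally attribute every flicker to its other, faster gate. Yet in the Y512A mutant of the chloride channel CLC-0, the slow gate keeps shutting. Its briefer closures pass for fast ones and drag down the estimated opening rate.

Synthetic biologists meet a similar surprise with T7 promoters, which drive engineered genes in bacteria. Adding repressor lowers output only to a floor, possibly because the transcribing enzyme reaches newly copied DNA first, and stronger promoters have higher floors. The mechanisms differ, but both fields risk mistaking "less" for "none".

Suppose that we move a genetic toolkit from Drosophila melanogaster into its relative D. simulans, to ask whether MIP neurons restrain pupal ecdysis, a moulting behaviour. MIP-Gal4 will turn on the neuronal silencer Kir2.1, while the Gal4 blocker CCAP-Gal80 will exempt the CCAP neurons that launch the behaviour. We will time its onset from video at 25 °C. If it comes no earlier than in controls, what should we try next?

It would be tempting to declare that the neurons impose no restraint in this species. But the exemption is another unverified zero. Like the slow gate and the repressed promoter, blocked Gal4 may still be at work, here dampening the very cells that start ecdysis. The resulting delay could cancel a real acceleration.

In melanogaster, CCAP-Gal80 leaves MIP-Gal4 partly active in those cells, which lie in the first four abdominal segments of the nerve cord. It probably makes too little blocker. Burs-Gal80 and Pburs-Gal80, based on genes for the hormone bursicon in the same cells, suppress it there. That ranking is only a lead in simulans. Check that the cells make bursicon, then combine each of the three lines with MIP-Gal4 and UAS-mCD8-GFP, and stain at pupal ecdysis. Repeat the timing with whichever line leaves these CCAP cells free of GFP and the target neurons labelled, alongside parental and no-Gal80 controls.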